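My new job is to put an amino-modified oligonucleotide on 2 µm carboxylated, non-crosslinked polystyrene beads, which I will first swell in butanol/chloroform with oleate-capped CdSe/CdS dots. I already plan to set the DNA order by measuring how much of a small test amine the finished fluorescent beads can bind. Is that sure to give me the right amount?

No. It will give me their small-amine capacity, but how closely DNA follows that figure is unproven.

It is still the right measurement. Swelling leaves these dots at the bead surface, and only about a third of the small-amine coupling survives. Titration moves the other way, so neither an acid count nor a value for the starting beads would serve me.

I'll activate 5 mg of loaded beads with EDC/sulfo-NHS and leave them overnight at pH 8 with 0.2 µmol of N-APPA, an amine carrying a pyridyl disulfide. After washing, 45 minutes in 4 mM TCEP will free 2-thiopyridone, which I'll quantify in the supernatant at 343 nm (ε = 8,000 M⁻¹cm⁻¹). Moles released divided by bead mass is my capacity. That dose tops out at 40 nmol/mg, so a second tube gets more reporter to confirm saturation.

An oligonucleotide is much larger and highly charged, and I can't assume it suffers the same fractional loss. I'll use the reporter figure to design one small DNA coupling, then place the full order from its yield.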